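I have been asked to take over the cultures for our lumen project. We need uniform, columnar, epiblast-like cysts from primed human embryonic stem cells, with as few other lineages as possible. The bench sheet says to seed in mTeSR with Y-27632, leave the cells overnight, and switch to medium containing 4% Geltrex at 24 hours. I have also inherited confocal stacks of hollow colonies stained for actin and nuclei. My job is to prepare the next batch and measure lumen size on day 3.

Is there any reason to change this schedule? The overnight wait would matter if we wanted primordial germ cell-like cells. Those appear beside amnion-like cells when the overlay goes on about 2 hours after seeding, with the ROCK inhibitor still present. Waiting 24 hours gives mostly epiblast-like cysts or amniotic tissue, without germ cell-like cells.

But epiblast-like cysts are exactly what I have been asked for. An early overlay would give me many irregular colonies of mixed lineage, so I will follow the sheet.

1. I will coat the imaging wells with 1% Geltrex for at least an hour at 37°C.
2. I will plate single cells at 30,000 cells/cm² in mTeSR with 10 µM Y-27632, note the time, and leave them in the incubator overnight.
3. At 24 hours, I will replace the medium with mTeSR containing 4% (v/v) Geltrex, mixed cold, and drop the Y-27632.
4. I will feed daily with the same mixture, Geltrex included.
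5. On day 3, I will fix the wells and stain for nuclei, actin, NANOG and ISL1.
6. I will collect stacks at preset positions, so that I am not tempted to pick attractive colonies.
7. I will identify columnar, NANOG-positive, ISL1-negative cysts and measure each lumen's area at its widest plane.
8. I will summarise the areas by well and record what fraction of all colonies qualified.

The stains are worth including because this schedule can also give squamous amniotic tissue, and shape is only a proxy for identity. I will tally flattened, ISL1-positive colonies separately. Otherwise, the job needs nothing new. If I seed on Monday at 11:00, the Geltrex goes on at 11:00 on Tuesday, and I fix on Thursday.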